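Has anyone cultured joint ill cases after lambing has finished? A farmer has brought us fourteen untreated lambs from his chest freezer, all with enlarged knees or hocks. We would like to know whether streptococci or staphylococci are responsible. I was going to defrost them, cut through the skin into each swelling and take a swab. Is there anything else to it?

Yes, you need to keep fleece and skin bacteria off the swab, because they can hide the cause or be mistaken for it. Brief searing can leave survivors, so put alcohol on first.

Defrost the lambs under refrigeration and do the joints before the body cavities. Remove dirt, wet the skin with 70% alcohol and wait until it is completely dry, remembering that wool holds liquid. Put the bottle and wipes well away, then flame for 2–4 seconds. Enter with a new sterile blade, swab the lining without brushing the wound edges, and dispatch in Amies medium the same day.

Some contamination will persist. In every lamb, therefore, take a normal-looking opposite joint first, followed by the two worst. Staphylococci that turn up equally in both sets prove little, whereas heavy pure growth of a known pathogen from a damaged joint is persuasive.

The support for this is modest and comes from piglets. Check it in your lambs by tracking the fraction of swabs with mixed growth in each set.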